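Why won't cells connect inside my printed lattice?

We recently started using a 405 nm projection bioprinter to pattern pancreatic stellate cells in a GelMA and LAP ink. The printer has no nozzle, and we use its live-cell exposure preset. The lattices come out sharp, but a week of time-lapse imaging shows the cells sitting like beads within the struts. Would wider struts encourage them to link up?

Best answer: The reaction that solidifies your ink can also kill stellate cells, even at exposures considered cell-friendly. They tolerate modest LAP or violet light separately, but together these generate radicals, the probable culprit. A projector drives the same chemistry as a lamp, so your beads may be dying whatever the strut width. Check a lattice with live/dead dyes.

For the next print, protect the cells beforehand. Add 50 µL of 1 M N-acetylcysteine, adjusted to pH 7, per 10 mL of medium to give 5 mM. Leave it on the cells for two hours at 37 °C, then wash with PBS three times. Detach, pellet, mix into the ink and print straight away, using ordinary medium afterward. Loading and washing lets the ink gel, whereas adding antioxidant to the vat can inhibit curing.

Use the least LAP and light that give the stiffness you need. Expect a partial rescue, with survivors branching and joining within a week. Repeated layer exposures and LAP-rich inks go beyond the established conditions, so include a print without pretreatment and compare viability.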